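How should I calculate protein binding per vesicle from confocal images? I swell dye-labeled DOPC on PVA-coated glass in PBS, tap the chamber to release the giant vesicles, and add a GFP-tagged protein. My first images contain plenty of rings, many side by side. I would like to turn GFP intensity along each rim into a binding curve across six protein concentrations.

Remake the vesicles with little lipid and harvest them by gentle pipetting before fitting anything. In PBS, they grow as crowded, attached hemispheres, which tapping releases in clusters. Your touching rings are probably such clusters. Their contacts overlap two membranes and may restrict protein access, distorting rim intensity.

Spread 5 µl of 1 mg/ml lipid evenly over a 22 mm circle of dried PVA. Vacuum dry for at least two hours, then swell in 1 ml of PBS for about an hour. Slowly pipette 200 µl up and down just above the film. Do not tap, and skip sonication, which gives smaller vesicles with tubules and debris. Transfer with a cut tip to a chamber pretreated for five minutes with 3 mg/ml beta-casein.

This loading rests on qualitative imaging, so inspect the harvest before adding protein and use less lipid if clusters remain. Then measure mean rim GFP on isolated, defect-free vesicles, correct for background from unbound protein, and plot against concentration, keeping imaging settings fixed.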